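Cells under stress may stop displaying the signal used to classify them. Fungal spores resting on airway cells, for example, take up little wall dye, probably because germination stalls. An assay that interprets dimness as shelter inside a host cell then exaggerates uptake.

Likewise, mutant neural stem cells in fly larvae can become dormant and lose their fluorescent lineage label, possibly through reduced transcription. The tumour appears to shrink, although another stain reveals its cells. Both errors mistake altered physiology for a change in whereabouts.

**Worked case**

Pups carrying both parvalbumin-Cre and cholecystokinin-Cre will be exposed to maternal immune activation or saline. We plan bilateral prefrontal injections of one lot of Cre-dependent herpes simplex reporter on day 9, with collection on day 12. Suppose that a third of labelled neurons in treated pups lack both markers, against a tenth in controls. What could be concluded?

Identity here rests on gene products that the insult can silence, so responding cells may look like strangers. The marker-negative neurons correspond to the dim spores and dark stem cells. Attributing them to poor viral specificity would remove much of the treatment effect.

The excess is consistent with recent marker loss. Such neurons can retain Cre despite undetectable marker transcript and protein, and a fast virus can then label them without a reporter allele. The mechanism is unknown, and staining at collection cannot reveal whether loss preceded injection. To establish which cells were accessible, stain additional pups from both groups for Cre and both markers on day 9. Treatment should raise the marker-negative fraction while leaving Cre totals steady. Measure leak in Cre-negative animals, and retain every labelled neuron in the count before assigning phenotypes.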